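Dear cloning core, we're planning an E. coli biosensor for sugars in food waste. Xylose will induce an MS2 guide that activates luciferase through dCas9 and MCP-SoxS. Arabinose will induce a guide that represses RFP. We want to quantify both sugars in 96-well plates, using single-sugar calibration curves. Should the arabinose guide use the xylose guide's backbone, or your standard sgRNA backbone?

Thanks for the outline. Your channels will be calibrated separately but run together on one pool of protein. Parts sharing a fixed resource often deliver less in company. Enzymes anchored on yeast fat droplets, for instance, can yield less together than the best alone, probably for lack of surface.

In your sensor, arabinose could divert dCas9 from the luciferase guide, so mixed samples would understate xylose.

We recommend the first option. Plain sgRNA seems to outcompete MS2 guides, target or no target, whereas an MS2 guide placed downstream of RFP's promoter should still repress despite bringing SoxS. We'll put both on the same scaffold with moderate expression. Because the interference isn't seen everywhere, and matched guides can still saturate dCas9, we'll also send a targetless version. Hold xylose constant and raise arabinose in that strain. Arabinose can itself repress xylose-responsive promoters, so run a strain lacking the second guide alongside, and calibrate on sugar mixtures if that one dims. If light declines more with the targetless guide than without it, weaken the arabinose guide's expression and confirm that the real sensor still represses RFP.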